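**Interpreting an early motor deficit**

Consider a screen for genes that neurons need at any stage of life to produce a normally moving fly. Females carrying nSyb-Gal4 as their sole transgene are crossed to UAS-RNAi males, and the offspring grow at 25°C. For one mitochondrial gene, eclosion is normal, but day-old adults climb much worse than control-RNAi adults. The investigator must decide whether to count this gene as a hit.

The cross contains no Gal80, so knockdown is meant to run throughout development. Poor day-1 climbing warns of leak when an experiment claims adult onset, particularly one relying on trimethoprim-stabilized Gal80-DD at 25°C. This screen has no repression to fail, and developmental defects are among the effects it seeks.

Count the gene as a hit and continue at 25°C, since cooling would probably weaken the knockdown. Confirm it with a second, nonoverlapping RNAi and both parental controls, treating vials as replicates. Report a neuronal requirement without assigning it to a life stage.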